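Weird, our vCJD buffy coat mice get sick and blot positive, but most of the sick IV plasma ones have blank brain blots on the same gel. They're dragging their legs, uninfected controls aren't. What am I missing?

You may be missing the spinal cord. Intravenous vCJD blood, especially plasma, can cause prion disease with abnormal PrP detectable only by cord immunostaining, or with brain lesions and no detectable abnormal PrP. That is my best bet, so record these mice as suspected atypical disease, rather than uninfected.

From the next cases and healthy-looking survivors, freeze and fix brain with brainstem, several cord levels and spleen, giving priority to fixed cord. Compare H&E, GFAP, myelin and PrP staining blind with age-matched controls, counting specific deposits as infection. Send frozen samples for diagnostic PMCA or RT-QuIC validated for vCJD, but neither a negative result nor a negative spleen excludes these forms.

The next possibility is ordinary prion disease below your blot's detection limit. The buffy coat positives show that the blot works, but not that it catches weak or protease-sensitive signals. Your quickest check is to retest existing homogenates with phosphotungstate precipitation and gentler proteinase K digestion, treating negatives identically.

Third, the plasma or its anticoagulant could be causing injury unrelated to prions. Did your controls get normal plasma IV, and are they the same age? Onset within hours or days suggests an infusion reaction or embolism, while in old mice histology should also exclude cord compression from tumours.

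If everything is negative, the tissue may still be infectious, so keep frozen brain and cord and ask a prion reference laboratory about testing transmissibility. Meanwhile, add hindlimb weakness and bladder retention to your humane endpoints, as standard prion scoring may miss these animals.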